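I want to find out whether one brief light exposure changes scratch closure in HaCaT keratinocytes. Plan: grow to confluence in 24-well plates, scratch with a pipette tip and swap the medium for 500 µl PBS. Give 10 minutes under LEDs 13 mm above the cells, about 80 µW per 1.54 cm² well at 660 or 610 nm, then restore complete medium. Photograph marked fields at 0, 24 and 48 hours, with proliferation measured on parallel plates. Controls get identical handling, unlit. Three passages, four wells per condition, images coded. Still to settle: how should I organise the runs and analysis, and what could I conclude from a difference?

A scratch closes through both migration and division, and the rate varies with passage, confluence and starting width. Comparisons therefore belong within a run. The exposure is about 52 µW/cm², or 31 mJ/cm², too little for meaningful heating, and the controls share the PBS step.

I'll run all three conditions together for each passage, rotate their positions, shield against light spill and keep room lighting dim. From the coded images, I'll calculate area closed relative to time zero, averaging fields within wells and then the four wells, giving n = 3. The primary endpoint will be 24 hours, since gaps may have shut by 48. I'll compare each wavelength with control using passage as a block and Dunnett's adjustment, reporting differences with confidence intervals.

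A consistent difference would mean that this single exposure changes HaCaT scratch closure under these conditions. Unchanged proliferation would favour altered migration, while a parallel change would mean division may contribute. With three passages, a nonsignificant result could still leave room for a modest effect.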